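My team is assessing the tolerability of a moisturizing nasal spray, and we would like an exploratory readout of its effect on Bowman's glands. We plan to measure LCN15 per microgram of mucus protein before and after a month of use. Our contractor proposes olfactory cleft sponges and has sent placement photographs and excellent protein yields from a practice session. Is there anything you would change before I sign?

Replace the sponges with a head-down lavage at both visits. While the participant kneels with forehead on the floor, introduce 1 mL of 37°C saline into one nostril. Hold for one minute, then collect the runoff as they rise. Dividing LCN15 by total protein corrects for dilution.

That ratio should be around tenfold higher than with sponges, which probably sample mainly respiratory mucus. Photographs and yields cannot establish olfactory origin. Because the evidence is preliminary, confirm the advantage in opposite nostrils before dosing begins.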